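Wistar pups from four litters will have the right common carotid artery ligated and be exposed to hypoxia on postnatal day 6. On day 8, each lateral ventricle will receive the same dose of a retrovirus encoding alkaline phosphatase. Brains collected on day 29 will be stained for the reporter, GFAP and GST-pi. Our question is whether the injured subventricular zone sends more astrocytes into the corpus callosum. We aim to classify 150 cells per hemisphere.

The primary outcome will be the ratio of labeled astrocyte numbers, since percentages alone hide any difference in totals. We expect a smaller total on the right. The dividing progenitors that take up the virus are likely to be depleted on day 8, even while stem cells multiply.

1. On day 10, harvest pilot pups and calculate R as right-side labeled cells divided by left-side labeled cells. Prior evidence is too sparse to supply this value.

2. Multiply right-side sampling by 1/R. An R of 0.5 would require twice the sections to reach 150 cells.

3. On day 29, measure callosal R afresh from equally sampled sections. Score astrocytes, oligodendrocytes and indeterminate cells.

4. For each pup, multiply this R by the right-to-left ratio of astrocyte fractions. At R = 0.5, the share must more than double to indicate additional astrocytes.

5. Compare left hemispheres with those of hypoxia-only littermates.

Additional pups will provide dividing-cell counts on day 8 and apoptosis staining afterward, to help distinguish founder loss from later death. Either could mimic a change of fate.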